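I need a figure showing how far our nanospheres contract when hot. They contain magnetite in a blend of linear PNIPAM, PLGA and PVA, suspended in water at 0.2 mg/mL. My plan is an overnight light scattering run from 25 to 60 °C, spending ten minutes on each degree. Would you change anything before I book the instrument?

Ten minutes per degree means about 0.1 °C/min. Uncrosslinked PNIPAM blends finish larger when warmed slowly, and at that pace magnetite-loaded spheres capable of roughly halving their diameter hardly contract.

Read at 25 °C, go directly to 60 °C at around 13 °C/min, equilibrate for 30 seconds and read again. Cool to confirm recovery, and put the achieved rate in your caption. Locate the transition separately, stepping by 1 °C from 30 to 36 °C. Build your contraction figure from the direct jump.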